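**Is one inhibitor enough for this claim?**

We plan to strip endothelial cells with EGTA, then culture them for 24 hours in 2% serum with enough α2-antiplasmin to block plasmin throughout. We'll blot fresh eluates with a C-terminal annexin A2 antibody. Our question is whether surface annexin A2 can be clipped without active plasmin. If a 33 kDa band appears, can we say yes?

**Best answer**

You are disabling one route and looking only at the end product. That can mislead when something else makes the same product, because the disabled route then seems idle. It may well happen in your wells. A chymotrypsin-like activity, probably from serum, gives nearly the same fragment as plasmin, which is why keeping the protein whole takes chymostatin plus α2-antiplasmin.

To spoil a conclusion, though, this overlap needs a claim about how much plasmin contributes. You ask only whether cutting can happen without it, and cutting by another enzyme is a legitimate yes.

Go ahead with α2-antiplasmin alone, beside untreated wells and a full-length reference. If the band appears, report that newly displayed annexin A2 can be clipped while plasmin is inhibited.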